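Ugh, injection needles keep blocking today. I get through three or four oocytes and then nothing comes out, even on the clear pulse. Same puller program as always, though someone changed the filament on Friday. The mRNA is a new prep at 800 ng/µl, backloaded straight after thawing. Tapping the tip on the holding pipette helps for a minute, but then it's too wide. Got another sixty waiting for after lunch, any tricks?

Spin the mRNA over lunch, as particles in the new prep are my best bet. Give it 15 to 20 minutes at top speed at 4°C, move the top half to a clean RNase-free tube on ice, and load about 1 µl from the surface with a fresh microloader. At 800 ng/µl it may also be sticky, so if your experiment tolerates a lower dose, dilute to 300 to 400 in nuclease-free water before spinning.

The filament is the next suspect, because the same program can now give a finer tip. Run a ramp test if it's a Sutter, reset the heat to your usual offset from the ramp value, and pull ten or so needles. Compare them with one from before Friday if you can. If they're longer and wispier, lower the heat by about five units at a time.

For a quick check, load one new needle with water and another with spun mRNA, and try each on five or six spare oocytes. If only the mRNA blocks, dilute further or pass it through a 0.22 µm spin filter, volume permitting. If water barely flows from the start, the tip is too fine. If both stop only after entering oocytes, cytoplasm is probably getting in, so raise the balance pressure until there's a slight constant outflow and clear between oocytes.

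When one does block, try wiping it through the oil boundary while clearing. If you have to open it, brush the very end against the holding pipette with pressure on, then recheck the injection volume. Swap it as soon as it's too wide, since that costs you oocytes.

Do the sixty in batches of ten to fifteen, with the rest in the incubator (in milrinone or IBMX if they need to stay at GV). If it's still blocking, just change needles every few oocytes to get through today, then reprecipitate the RNA with an extra 70% ethanol wash before next time.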